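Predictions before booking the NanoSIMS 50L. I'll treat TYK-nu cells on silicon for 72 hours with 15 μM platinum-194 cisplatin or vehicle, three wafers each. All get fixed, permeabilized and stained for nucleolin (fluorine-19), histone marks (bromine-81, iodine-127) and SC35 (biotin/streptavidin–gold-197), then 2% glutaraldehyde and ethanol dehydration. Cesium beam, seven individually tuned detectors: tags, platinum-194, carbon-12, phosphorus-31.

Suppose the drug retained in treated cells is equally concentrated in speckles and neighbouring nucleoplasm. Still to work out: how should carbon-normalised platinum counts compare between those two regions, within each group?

Our platinum detector counts any negative ion reaching its position at mass 194, so let's ask what could make speckles brighter there without extra drug.

The obvious candidate is gold, which sits on the speckles and ionises very well under cesium. But gold has only one stable isotope, 197, and its hydrides and other adducts are heavier still. Separating 194 from 197 needs a resolving power of about 65, while we work in the thousands. Gold would have to outcount platinum by many orders of magnitude for its distant tail to matter. These masses are near the limit for neighbouring detector spacing, so we should confirm the layout when booking, but appreciable spillover is unlikely.

Could a molecular ion land at 194? We can write combinations such as two bromine-81 atoms plus sulfur-32, but these require scarce label atoms to join in one cluster, and they would follow the histone stains. Carbon-rich clusters should be weak at this mass and are reduced further by proper mass tuning. Our vehicle wafers carry all the same tags, so any such background would show up there without drug.

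Finally, could the ratio shift through ion yield or the carbon denominator? Both regions are fixed, dehydrated, protein-rich material, and the tags are a minor part of that matrix. Once cesium implantation reaches steady state, we expect only small differences. Comparing raw platinum and carbon maps would reveal any contrast created by the division.

In treated cells, we therefore expect carbon-normalised platinum to be clearly above vehicle and about equal in speckles and neighbouring nucleoplasm, giving a regional ratio near one. In vehicle cells, both regions should sit at a similar near-zero background, with no speckle pattern despite bright gold. There we should compare summed counts normalised to summed carbon, since ratios of tiny counts are unstable.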